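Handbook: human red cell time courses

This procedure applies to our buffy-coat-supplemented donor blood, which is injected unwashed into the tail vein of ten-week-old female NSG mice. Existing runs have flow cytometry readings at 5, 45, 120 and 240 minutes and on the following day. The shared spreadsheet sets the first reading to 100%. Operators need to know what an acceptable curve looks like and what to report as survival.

1. Accept curves that exceed 100% over 2–4 hours. Part of the dose is already sequestered at 5 minutes, so the spreadsheet divides by a low point, and cells appear to return afterward.
2. Do not require a dip first, because it precedes that reading. Do expect few human red cells the next day.
3. Set no target height. The rebound varies and is documented only thinly.
4. In new runs, give weight-matched mice about one billion cells in 200 µl, since smaller doses clear disproportionately fast.
5. Include about 20 µl of washed fluorescent mouse red cells and measure the mixture's human-to-tracer ratio. This provides a reference from before any loss.
6. Fix the first bleed at 2–3 minutes, and find our trough with a pilot sampled frequently from 1 minute, because early values change quickly.
7. Divide each blood ratio by the mixture's ratio, and enter this recovery beside the raw and normalized values. Normalization alone can overstate survival roughly twofold.
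8. Investigate any run whose tracer drifts, since its rise could be technical.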